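Washing seedling roots before plating is supposed to leave just the bacteria that colonized them. I read today that it also strips away much of the thick biofilm made by clumping Bacillus strains. Good colonizers can therefore look mediocre beside strains that stay dispersed.

I found something similar in biofilm staining. Ethanol is trusted to lift all the crystal violet for measurement, yet treated films can keep more than controls, possibly because their cells attach more densely. A second extraction with acetic acid exposes the remainder. Each procedure works unevenly, and nobody notices without examining the other fraction.

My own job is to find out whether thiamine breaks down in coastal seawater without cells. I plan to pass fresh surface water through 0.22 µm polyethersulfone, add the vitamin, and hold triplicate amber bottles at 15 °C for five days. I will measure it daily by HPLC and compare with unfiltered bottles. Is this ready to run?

I am also trusting one separation to treat every member of a mixed population alike. My filter corresponds to the wash or the ethanol, and the smallest cells to the part that behaves differently. The twist is that I keep the side where the missed material lands. Any vitamin that those cells consume would be credited to chemistry, so I would overestimate cell-free breakdown.

It isn't ready. I should assume that fresh coastal filtrate holds about a tenth of the original prokaryotes, 9-15% with my membrane, and they can multiply. I can't simply subtract a tenth of the whole-water uptake, because they are smaller cells with a different taxonomic makeup.

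I will count whole water and filtrate by flow cytometry, with the threshold low enough for dim cells. I will also add bottles filtered at 0.1 µm. Since some bacteria pass even that, I will recount daily, and call a loss cell-free only where counts stay negligible.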